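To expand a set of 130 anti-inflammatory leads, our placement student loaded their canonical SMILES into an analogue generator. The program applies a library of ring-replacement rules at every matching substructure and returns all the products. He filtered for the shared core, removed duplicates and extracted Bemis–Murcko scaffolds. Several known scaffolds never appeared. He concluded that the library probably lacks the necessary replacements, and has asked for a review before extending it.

His reading is reasonable, and the inputs can stay as they are. Missing scaffolds sometimes reflect how a SMILES was written. That happens with left-to-right models trained on randomised, aligned pairs, which seem to retain early atoms and alter later ones. With those, moving the shared core to the front can help. This program, however, applies every rule at every match. Any valid spelling of a lead gives the same matches and the same products, so reordering would only repeat his run.

He should continue with the usual coverage check. For each missing scaffold, he should find the closest lead, identify the replacement needed, and look for it in the library. If the rule exists, he should inspect its matching conditions and confirm that his core filter did not remove the product. If it is absent, he can add it and enumerate again.

Rules added after inspecting the missing scaffolds will recover those scaffolds by construction. Any claim that the extended library performs better in general should rest on compounds that played no part in choosing the rules.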